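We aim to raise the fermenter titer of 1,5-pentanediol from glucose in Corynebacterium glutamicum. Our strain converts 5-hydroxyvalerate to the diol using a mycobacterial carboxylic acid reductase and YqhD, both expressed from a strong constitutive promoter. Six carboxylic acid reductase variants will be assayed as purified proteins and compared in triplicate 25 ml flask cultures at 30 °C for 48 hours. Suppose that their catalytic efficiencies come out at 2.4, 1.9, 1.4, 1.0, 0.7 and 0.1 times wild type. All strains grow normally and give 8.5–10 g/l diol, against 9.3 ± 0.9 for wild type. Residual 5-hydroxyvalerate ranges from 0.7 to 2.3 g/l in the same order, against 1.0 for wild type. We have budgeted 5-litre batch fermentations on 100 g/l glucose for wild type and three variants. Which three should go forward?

The obvious choice is the three most efficient enzymes, but that ranking predicts titer only when the reductase limits flux. Here a 24-fold range of efficiency leaves every titer within the wild-type spread of 8.4 to 10.2 g/l. Even the 0.1 variant converts most of its substrate, suggesting that strong expression provides considerable spare capacity. The purified measurements are probably not irrelevant inside cells, since residual 5-hydroxyvalerate rises as efficiency falls. However, the best variant recovers only 0.3 g/l of it relative to wild type, so the flasks appear limited mainly by precursor supply.

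The flasks also describe cultures making only about 9 g/l. A fermenter on 100 g/l glucose will probably have denser cells, different aeration and more total pathway throughput. If precursor supply per cell rises, the reductase could become limiting, favouring the 2.4 variant and penalising the slowest.

The opposite outcome is also credible. The reductase converts ATP to AMP, competes with YqhD for NADPH, and releases a reactive aldehyde. If YqhD falls behind during a longer, more productive run, a fast reductase could damage the cells, whereas a slow one would hold the backlog as the less harmful acid. Normal flask growth argues against toxicity at the present load, but does not test the higher one. This remains a risk, and the data do not establish which direction will win.

The fermentations should therefore span the activity range. The 1.9 and 1.4 variants largely repeat the hypothesis tested by 2.4, and the 1.0 variant duplicates wild-type efficiency. The 0.1 variant looks easiest to discard, yet it makes at least 8.5 g/l and is the only one that tests a large reduction in activity. The 0.7 variant covers the possibility that some restraint helps but a tenfold cut is too much.

Take forward the 2.4, 0.7 and 0.1 variants alongside wild type. Sample 5-hydroxyvalerate and the aldehyde through each run, so that a stalled titer can be attributed to too little reductase or too much. Confidence is fairly high that this is the most useful set, but low as to which member will give the highest titer.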